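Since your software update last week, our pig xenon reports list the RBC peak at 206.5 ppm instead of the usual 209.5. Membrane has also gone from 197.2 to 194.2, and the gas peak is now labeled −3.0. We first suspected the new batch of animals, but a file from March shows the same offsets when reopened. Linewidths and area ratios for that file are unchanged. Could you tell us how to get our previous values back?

Add 3.0 ppm to every reported peak position to recover your previous values: gas returns to 0.0, membrane to 197.2 and RBC to 209.5. All three peaks have moved equally, so their separations are intact and only the zero of the axis has changed. Your March file shows that this comes from the processing, so the offset is no reason to suspect the new pigs or rescan them. Linewidths and area ratios need no correction.

The update most likely changed or reset the chemical shift reference, so that zero now comes from a stored frequency or fixed offset instead of the measured gas peak. I can't tell from the reports which setting is responsible, or give its exact name in your version. In the processing settings, look for the reference option and set the fitted gas peak to 0 ppm. If that is already selected, check for an additional 3 ppm offset and clear it. Referencing to gas is safer than entering a permanent correction because it follows any frequency differences between scans.

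Test the change on a copy of the March file. Once it matches the original report, save the settings in your pig protocol and reprocess everything analyzed since the update, including any older files you resaved. Check one new animal as well, and confirm that the fitting bounds still surround the peaks, since they may be tied to the axis.

If you can't find the option or it has no effect, export the results and subtract each scan's gas position from its other peaks. For example, 206.5 minus −3.0 gives 209.5. Those values are valid to use alongside your earlier data, but mark them so nobody corrects them twice. In that case, please also send us the March file, its old and new reports, and both version numbers, so we can trace the change and determine whether it needs a software fix.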